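A biochemist would naturally assume that a plant protein manufactured in E. coli comes out free of phosphate tags, ready for testing whether an enzyme attaches them. But it can emerge already tagged, probably by the bacterium's own enzymes, and the enzyme under study gets credit for work it never did.

Microbiologists can make the opposite error. The official reference strain of Gardnerella vaginalis releases no detectable formate, a small acid that its relatives produce, probably because one gene is cut short. Anyone relying on it underestimates the species. One workhorse does something extra and the other does too little, but each was presumed ordinary in a respect for which it was never selected.

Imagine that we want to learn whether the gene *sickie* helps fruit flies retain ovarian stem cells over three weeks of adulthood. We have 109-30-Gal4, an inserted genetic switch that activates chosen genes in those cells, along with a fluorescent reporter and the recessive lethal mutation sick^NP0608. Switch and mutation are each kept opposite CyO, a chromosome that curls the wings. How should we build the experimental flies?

The workhorse here is the switch, chosen for where it is active. It had to land somewhere in the genome, and so, like the Gardnerella strain, it may come with a function missing. Mating the two stocks should on paper give one third straight-winged adults, carrying both switch and mutation. Their absence could suggest that a single bad copy of *sickie* is somehow fatal in these flies.

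What no analogy could tell us is that 109-30-Gal4 landed in *sickie* itself and cannot compensate for sick^NP0608. It counts as a second mutant copy, and about zero such adults will appear. We should instead use the switch to silence *sickie* by RNA interference, holding it off until adulthood with the temperature-sensitive inhibitor Gal80. Control flies should carry the same switch and undergo the same warming.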